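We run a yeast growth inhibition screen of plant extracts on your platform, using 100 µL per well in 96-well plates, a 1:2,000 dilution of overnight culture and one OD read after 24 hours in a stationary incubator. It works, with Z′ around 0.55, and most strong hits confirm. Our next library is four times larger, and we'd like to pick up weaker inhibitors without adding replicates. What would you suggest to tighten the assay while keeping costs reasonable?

I would first resuspend the cells before reading. Yeast settle unevenly in stationary plates, so 30 to 60 seconds on a plate shaker at about 1,000 rpm can cut noise at almost no cost. Check for splashing and leftover clumps, and compare Z′ on one plate before and after mixing. Averaging several read points per well also helps.

Then I would make these changes:

- Read before the controls plateau, because partly inhibited wells catch up. Try 14, 16, 18, 20 and 24 hours, and favor a time near late exponential phase.
- Subtract a time-zero read from each well to correct for extract color and turbidity.
- Standardize the inoculum by OD, and keep it mixed while dispensing. Your dilution may be thin enough to give separate microcolonies, which read erratically unless dispersed. If well bottoms look patchy, try a starting OD600 near 0.01 for an even lawn. If cells mound, try 200 µL, though that doubles extract use.
- Incubate in a humid box without tall stacks to limit evaporation and temperature gradients.
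- Spread at least eight solvent controls and four full inhibition controls across each plate, and normalize plate by plate.

Pilot this on two or three plates, including a known inhibitor at a dose giving 20 to 30% inhibition. Choose the conditions that best separate that dose from solvent, since Z′ alone won't show sensitivity to weak hits.

In the screen, call hits at about three robust standard deviations below the plate median and retest only those in dose response. Moving to 384 wells saves extract, but is only worthwhile with automated dispensing.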